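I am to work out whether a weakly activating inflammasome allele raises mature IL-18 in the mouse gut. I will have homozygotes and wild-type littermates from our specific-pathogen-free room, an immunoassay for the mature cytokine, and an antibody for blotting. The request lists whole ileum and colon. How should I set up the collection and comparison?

I need more than the listed tissues, because a tie there would leave the question open. In homozygous NLRC4 V341A mice, colonized intestine can look ordinary even though germ-free intestine shows a mature IL-18 excess. Wild types make almost none without microbes. I can't assume my allele behaves alike, but I should collect with that risk in mind.

So I'll also take serum for immunoassay and isolate colonic epithelium, then blot epithelium and whole tissue for both forms. Finding only precursor in epithelium wouldn't surprise me.

A clear mature excess in whole tissue would finish the job. If only serum or precursor rises, and we still need the maturation answer, I'll request embryo rederivation of heterozygotes and an intercross in germ-free isolators. That costs months, and an allele needing microbial ligands could go quiet.

I would then compare matched littermates in both housings, with mature IL-18 per tissue weight and one mouse per blot lane. Each result would speak only for its own housing. I'll add serum and epithelium now and decide on rederivation afterward.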